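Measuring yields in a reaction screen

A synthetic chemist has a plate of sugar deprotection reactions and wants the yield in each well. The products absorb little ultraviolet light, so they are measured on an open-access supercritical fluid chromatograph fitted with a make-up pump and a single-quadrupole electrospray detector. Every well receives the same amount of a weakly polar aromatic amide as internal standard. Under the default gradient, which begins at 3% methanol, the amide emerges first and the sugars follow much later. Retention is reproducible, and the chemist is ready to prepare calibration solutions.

Before calibrating, raise the initial methanol level to just below that needed by the earliest sugar. A weak starting eluent seems sensible because it holds the amide on the column. However, the amide then reaches the source in a stream consisting mostly of CO2, which can make an electrospray pulse. A make-up pump does not guarantee a steady spray, and reproducible retention says little about a disturbance that occurs after the column.

Every yield is calculated by dividing by the amide's area. When errors are independent, their relative standard deviations (RSDs) combine as follows:

RSD(ratio) ≈ √(RSD(product)² + RSD(standard)²)

A standard three times as noisy as the product therefore roughly triples the scatter in the yield. The following procedure guards against this.

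1. Run a representative reaction mixture with a scouting gradient to 50% modifier.
2. Read the programmed composition at the first analyte's retention time minus the gradient delay, including transit through the column.
3. Set the start a few points lower. For a sugar that needs 17%, try 13%. This also shortens each gradient.
4. Make about six injections of spiked reaction matrix at the new start and six at the default. Calculate RSDs for the amide area, the product areas and their ratios.
5. Examine where the scatter lies. If only early peaks vary, pulsing is likely, particularly when the amide's UV area stays constant.
6. Verify that the first sugars are separated and the amide is clear of the solvent front. If it is unretained, or the ratios vary more than the raw product areas, select a standard that elutes among the products. It must be isotope-labelled if the same compound occurs in the wells.

The benefit rests on limited evidence, and some columns and interfaces may not pulse, so the replicate check matters. The adjustment does not apply to UV-only assays or to products that separate only at low modifier levels.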